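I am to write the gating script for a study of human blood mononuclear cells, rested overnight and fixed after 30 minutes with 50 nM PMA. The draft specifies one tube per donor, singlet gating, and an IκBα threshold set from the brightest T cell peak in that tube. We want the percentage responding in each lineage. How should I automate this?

This threshold assumes that an incomplete stimulus leaves some cells resting as a reference. But a stimulus is only incomplete with respect to a particular outcome, and one that cannot deliver the final product may still start every cell along the way.

PMA without ionomycin is incomplete for cytokine production, yet protein kinase C probably suffices for IκBα degradation. My script would label an activated peak as resting and report almost no responding T cells.

Under these conditions PMA alone activates NF-κB in essentially all T and B cells, so there will be no resting lymphocyte peak to find. Monocytes don't shift robustly, but another lineage's baseline is no substitute. I will request a vehicle tube for every donor, plus 100 ng/mL ultrapure LPS to validate the monocytes. The script will compare each lineage with its own vehicle and report median shifts too, since a fully responding population can overlap its control.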